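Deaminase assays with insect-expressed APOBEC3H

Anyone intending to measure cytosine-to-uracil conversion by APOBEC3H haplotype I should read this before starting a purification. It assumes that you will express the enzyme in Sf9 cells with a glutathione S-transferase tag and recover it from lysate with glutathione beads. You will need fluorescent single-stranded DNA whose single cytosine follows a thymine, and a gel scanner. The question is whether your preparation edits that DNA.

1. Stop purifying after the washes. This fusion is active on the beads, whereas its eluate shows no detectable activity and would mislead you.
2. Begin the assay straight away, because bound activity declines at 4°C.
3. Prepare a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Resuspend before pipetting so that tubes receive equal enzyme.
4. Combine 18 µL with 2 µL of 1 µM DNA to give 100 nM substrate. Incubate for two hours, taking 37°C as a starting temperature.
5. Run inactive E56A mutant beads and uracil-containing DNA in parallel. The first exposes contaminating activity, and the second proves that detection works.
6. Apply uracil DNA glycosylase followed by mild alkali, which together break edited strands, and run a denaturing gel.
7. Treat the result as activity of the bound fusion, since its share of native activity is undetermined. Score the preparation as active if it gives a shorter band that the mutant lacks.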